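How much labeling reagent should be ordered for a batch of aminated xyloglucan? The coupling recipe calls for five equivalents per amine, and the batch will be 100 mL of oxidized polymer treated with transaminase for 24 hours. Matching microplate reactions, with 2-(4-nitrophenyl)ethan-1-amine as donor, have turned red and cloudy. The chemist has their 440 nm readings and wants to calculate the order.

The order depends on amine concentration, so start from how the signal arises.

1. Each amination releases one deaminated donor, which reacts with remaining donor and precipitates. The amount of red solid therefore tracks product.
2. An opaque suspension scatters light as well as absorbing it, so the existing readings are only semi-quantitative.
3. A transparent layer absorbs in proportion to colored material per unit area. To obtain one, repeat the reactions under clear adhesive PCR film, shaking upside down so the solid collects on the adhesive.
4. That layer represents cumulative product only if it is retained. Take every reading with the plate upright, through the same film, without resuspending.
5. At fixed volume and film area, blank-corrected absorbance follows A = mc + b. Find m and b from identically treated, fully reacted 0.1–1.0 mM pyruvate standards.

Hence c = (A − b)/m, valid up to 1.0 mM. With c in mM, the reagent required is 5 × c × 100 µmol. This measures donor consumption, and independent support on polymers is thin, so confirm the batch's amine content directly before coupling.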